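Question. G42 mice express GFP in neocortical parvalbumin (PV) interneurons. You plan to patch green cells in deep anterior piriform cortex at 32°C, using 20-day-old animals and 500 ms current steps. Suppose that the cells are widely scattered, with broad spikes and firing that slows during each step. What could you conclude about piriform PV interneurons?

Model answer. The cells' identity rests on one label, characterized elsewhere, and labels can select things other than their nominal target. Sorting everything stained by the astrocyte marker ACSA-2, for example, also collects neuronal and vascular RNA, possibly through adhering astrocyte membrane. Equating green with PV here would similarly give one population another's properties, suggesting wrongly that piriform PV cells are slow.

The result describes only G42 cells. In piriform, this line marks a distinct, adapting type, with spikes of about 1.0 ms and uncertain PV expression, while local PV-Cre cells are fast-spiking. I would record green neocortical cells in the same slices to check slice health, stain for PV, and base any claim about the class on piriform PV-Cre recordings.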